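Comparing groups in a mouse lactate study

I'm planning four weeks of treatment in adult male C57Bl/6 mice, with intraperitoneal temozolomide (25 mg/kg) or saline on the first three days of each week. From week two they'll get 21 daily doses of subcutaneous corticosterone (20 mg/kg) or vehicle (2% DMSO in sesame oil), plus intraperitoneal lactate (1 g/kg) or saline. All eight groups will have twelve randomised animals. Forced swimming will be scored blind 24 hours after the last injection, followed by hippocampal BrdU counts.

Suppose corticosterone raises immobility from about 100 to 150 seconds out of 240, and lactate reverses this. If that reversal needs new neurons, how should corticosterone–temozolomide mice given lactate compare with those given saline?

The prediction depends on temozolomide removing the relevant neurons while leaving the swim test able to show a rescue. Injected lactate enters the blood, and much is oxidised or converted to glucose, while some reaches the brain. The excess clears long before testing at 24 hours, so reduced immobility would reflect a lasting change rather than extra swimming fuel.

Temozolomide also reaches the brain, where it damages dividing progenitors but largely leaves existing neurons behind. Surviving progenitors or older immature neurons could preserve some rescue. However, treatment begins a week before lactate and repeats throughout, and the DNA damage outlasts the drug, so the supply of young neurons should be substantially reduced. BrdU counts will check that suppression, with a neuronal co-label needed to separate new neurons from glia.

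The rest of the temozolomide reaches tissues including marrow and gut, and sick mice might float more. To hide a 50-second rescue through a ceiling effect, sickness would have to push immobility from 150 towards the 240-second limit, or leave mice unable to sustain swimming. That is unlikely with this intermittent 25 mg/kg schedule, which mice generally tolerate. A modest slowing would affect both compared groups and cancel in their difference. The temozolomide groups without corticosterone would also expose serious impairment by scoring well above 100 seconds.

If the reversal needs new neurons, corticosterone–temozolomide mice given lactate should therefore be about as immobile as those given saline, roughly 150 seconds in both, with low BrdU counts in both. Corticosterone mice without temozolomide should still fall from about 150 to 100 seconds with lactate. The deciding comparison is the lactate-by-temozolomide interaction among corticosterone-treated mice, in which a benefit of about 50 seconds shrinks towards zero.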